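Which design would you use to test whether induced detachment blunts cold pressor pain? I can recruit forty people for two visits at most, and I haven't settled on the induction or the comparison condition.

I'd run a randomized crossover, with two visits a week apart at the same time of day and twenty people in each order. That gives 80% power for a paired effect of about 0.45, whereas parallel groups would need about 0.9.

- Induce detachment with ten minutes of mirror gazing in dim light. Dot staring is a simpler alternative, though probably weaker. Pilot with a few people outside your forty to check that it survives immersion.
- For comparison, use ten minutes of reading a neutral factual article in the same room and lighting. Sitting idle or watching a nature video in a dim room can itself cause detachment and hide your effect. Reading seems to cause little, though it can raise absorption, so check both in the pilot. Easy picture judgments are another option. Describe both conditions as attention tasks that might affect pain.
- Start immersion within a minute, with the nondominant hand in circulating water at 4°C, held within half a degree, and an undisclosed three-minute limit.
- Make tolerance the primary outcome, allowing for censoring at the limit, and collect intensity and unpleasantness at withdrawal. If many pilot participants reach the limit, use ratings after a fixed 60 seconds instead.
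- Take brief detachment, absorption and anxiety ratings before induction, before immersion and afterwards, since distraction and stress can also blunt pain.

Exclude people with Raynaud's, cardiovascular disease, fainting, seizures, chronic pain, or dissociative or psychotic disorders. Use recorded instructions and the same tester at both visits, blind to condition if possible, because tolerance is very sensitive to who is watching.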